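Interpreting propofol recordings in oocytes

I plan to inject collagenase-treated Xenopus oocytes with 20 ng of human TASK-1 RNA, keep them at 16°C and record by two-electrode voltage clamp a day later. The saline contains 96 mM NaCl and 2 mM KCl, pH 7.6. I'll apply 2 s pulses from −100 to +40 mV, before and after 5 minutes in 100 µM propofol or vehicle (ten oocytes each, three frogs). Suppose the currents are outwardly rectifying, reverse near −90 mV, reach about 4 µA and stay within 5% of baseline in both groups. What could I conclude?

Two-electrode voltage clamp measures all the current crossing the oocyte membrane, so expressed channels are recorded together with native channels and any leak from injection or impalement. Size and reversal potential help separate them. Native currents in healthy oocytes are typically a few hundred nanoamps or less at +40 mV, roughly a tenth of your signal at most. Leak is approximately linear and reverses near 0 mV, while native chloride currents reverse around −25 mV. With 2 mM external potassium, the potassium equilibrium potential is about −100 mV, so a substantial contribution from either would pull reversal well positive of −90 mV.

A 4 µA, outwardly rectifying, potassium-selective current is therefore what expressed TASK-1 should give, and the background is too small to hide an appreciable drug effect. Five minutes is ample for propofol to reach the membrane, and the vehicle group shows that the recordings are stable.

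You could conclude that 100 µM propofol neither activates nor inhibits human TASK-1 by more than about 5% in oocytes under these conditions.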